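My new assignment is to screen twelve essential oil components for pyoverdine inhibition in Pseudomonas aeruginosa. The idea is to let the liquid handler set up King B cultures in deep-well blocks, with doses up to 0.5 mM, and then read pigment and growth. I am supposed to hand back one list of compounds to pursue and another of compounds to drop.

Before dropping anything, I should retest it at 0.5 mM in M9 succinate, shaking 5 mL in a 50 mL flask. Certain plasticizers at 1 mM lower pyoverdine by roughly 20–80% in such flasks, in one P. aeruginosa strain anyway, while King B microplates show nothing. That has not been shown for oil components or deep wells, but it gives me reason to check. I will compare supernatant A405 over culture A580 against solvent controls, with cell-free blanks for droplets. Only compounds negative in flasks too will go on my drop list.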